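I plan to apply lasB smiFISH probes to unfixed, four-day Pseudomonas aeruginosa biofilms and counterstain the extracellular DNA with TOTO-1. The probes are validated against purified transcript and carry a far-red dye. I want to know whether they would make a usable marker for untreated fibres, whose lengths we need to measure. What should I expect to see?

Faulty probes would be the usual worry, but your validation covers that. What catches my eye is a target bound to a partner, since covered sites make an abundant molecule seem rare. An antibody to the protease ADAM10, for instance, scarcely stains dying T cells, probably because its site is hidden against the membrane.

Fibre DNA does shield lasB, and anyone asking whether the transcript is present needs partial DNase I digestion to avoid a false negative. You, however, are asking whether these probes mark untreated fibres. Hidden RNA and absent RNA make equally poor markers, so shielding cannot make your answer wrong.

Run the plan as written, without digestion. Expect little or no probe signal on the fibres. If so, reject the marker and measure lengths in the TOTO-1 channel.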